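An inhibitor can reach beyond the target on its label, and we then mistake two effects for one. In sea urchin embryos, a little Smad6 blocks BMP, letting ciliary band tissue spread over one side. Slightly more also blocks Nodal, probably through related machinery, and the tissue spreads all round.

Or take mirin, which protects reversed DNA replication forks from being chewed away. You add it, count more reversed forks, and call the increase degradation prevented. But it possibly steers extra forks into reversal too. Both readouts can overstate the named target's role.

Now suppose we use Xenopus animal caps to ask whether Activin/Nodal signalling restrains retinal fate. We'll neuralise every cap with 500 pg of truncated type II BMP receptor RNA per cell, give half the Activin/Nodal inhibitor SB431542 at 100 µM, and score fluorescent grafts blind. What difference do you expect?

Notice that we trust our background blocker to leave its neighbour alone. If it doesn't, it collects the neighbour's credit beforehand. The receptor is our Smad6 or mirin, and Activin/Nodal the neighbour. So SB431542 may add little, and we could dismiss a pathway that matters.

This receptor can suppress Activin/Nodal's messenger, Smad2, while only partly blocking BMP, probably because they share components, and dual blockade promotes retina in caps. Don't export that recipe without comparing single and dual blockade, since it can repress eye-field genes in adherent human embryonic stem cells. Labs get mixed results, so check for yourselves. Titrate from 500 down to 30 pg, blot phospho-Smad1/5/8 and phospho-Smad2 at stage 15, and test SB431542 at a dose that inhibits BMP but spares Smad2. You may find none, and then you need another BMP inhibitor.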